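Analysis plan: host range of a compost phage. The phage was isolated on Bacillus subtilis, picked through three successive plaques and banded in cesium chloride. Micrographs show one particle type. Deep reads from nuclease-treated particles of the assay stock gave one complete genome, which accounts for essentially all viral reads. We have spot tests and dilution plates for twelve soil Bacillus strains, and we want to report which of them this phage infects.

A hasty table would count every cleared spot as a host, although concentrated lysate can clear a lawn without the phage multiplying. We will therefore score infection from the dilution plates.

A further error arises when a stock's identity rests only on picking, banding and microscopy. Two distinct phages of the same appearance can pass through those steps together, and their combined hosts could be credited to one. Here, however, the very stock we assayed has been deeply sequenced, and one genome explains essentially all its viral reads. We will treat it as one phage within the detection limit. Screening plaques with genome-specific PCR is unnecessary, and the usual analysis applies.

1. Score a strain as a host if diluted stock forms discrete plaques on it.
2. Calculate titer as plaque count divided by the product of plated volume in milliliters and dilution, expressed as a fraction.
3. Divide each titer by that on the isolation host to obtain efficiency of plating.
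4. List clearing without plaques separately, and attribute the confirmed hosts to this phage.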